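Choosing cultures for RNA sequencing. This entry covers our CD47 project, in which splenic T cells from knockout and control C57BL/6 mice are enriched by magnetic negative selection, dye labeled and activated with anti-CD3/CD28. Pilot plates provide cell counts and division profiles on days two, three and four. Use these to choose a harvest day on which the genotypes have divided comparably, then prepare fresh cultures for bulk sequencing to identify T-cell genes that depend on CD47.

Most people would match the overall division profiles, but these can include immature NK cells, which escape CD49b/CD11b/B220 depletion because they lack those markers.

1. Stain both genotypes for CD3, CD4, CD8 and NK1.1 after enrichment, because knockout spleens supply more escapees.
2. Repeat at harvest, because these cells also multiply, particularly in knockout cultures.
3. Choose the day using NK1.1-negative CD4+ and CD8+ cells, since activation lowers CD3.
4. Sort those populations before extraction, or NK transcripts could masquerade as CD47-dependent genes.

Evidence on carryover is limited, so record yours for each preparation.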